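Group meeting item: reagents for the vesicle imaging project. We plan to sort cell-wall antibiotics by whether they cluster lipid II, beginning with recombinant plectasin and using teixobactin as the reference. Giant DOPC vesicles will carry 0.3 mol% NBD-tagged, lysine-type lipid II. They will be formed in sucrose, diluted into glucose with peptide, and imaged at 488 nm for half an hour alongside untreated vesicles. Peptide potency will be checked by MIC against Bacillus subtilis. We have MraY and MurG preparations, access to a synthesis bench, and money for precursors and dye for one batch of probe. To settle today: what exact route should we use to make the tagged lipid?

The usual route attaches NBD to the lysine of UDP-MurNAc-pentapeptide before enzymatic assembly. That should suit teixobactin, which recognizes mainly the pyrophosphate and first sugar. Plectasin also binds the pyrophosphate, but its contacts extend into the stem peptide. A dye on lysine adds bulk and removes a positive charge nearby, so it could disturb binding or the packing of complexes into clusters.

The controls would miss this. Teixobactin could still cluster the probe, and the MIC would confirm activity against native lipid II, leaving plectasin wrongly classified. Bleaching and spontaneous patches are smaller concerns, given untreated vesicles, fluid DOPC and low probe density. Interference is a plausible risk rather than a certainty, but with one batch intended for several antibiotics, the headgroup should remain native. The far end of the lipid tail is the better site, and MraY tolerates considerable variation in its prenyl substrate.

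The recommended route is therefore tail labeling. Acetylate undecaprenol, convert the terminal alkene to its bromohydrin with aqueous N-bromosuccinimide, and close the epoxide with base, restoring the acetate if needed. Cleave with periodic acid, reduce the aldehyde with borohydride, and convert the resulting alcohol through its mesylate to the azide. Deacetylate, reduce with triphenylphosphine, and label the amine with NBD chloride. Phosphorylate the allylic alcohol using trichloroacetonitrile and tetrabutylammonium dihydrogen phosphate. Then incubate with MraY, MurG, unmodified lysine-type UDP-MurNAc-pentapeptide and UDP-GlcNAc in detergent with magnesium, purify, and confirm the mass.

Before committing the whole batch, test enzymatic conversion on a small portion of the NBD-prenyl phosphate.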